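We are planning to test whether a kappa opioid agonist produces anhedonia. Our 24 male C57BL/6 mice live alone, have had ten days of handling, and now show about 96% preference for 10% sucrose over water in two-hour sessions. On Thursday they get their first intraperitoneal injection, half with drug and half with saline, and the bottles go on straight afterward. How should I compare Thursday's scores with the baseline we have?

I would postpone the drug by roughly two weeks, because you need a baseline taken after injections. Handling does not prepare mice for the needle, and a first injection, even of saline, can send them to the water bottle. A mouse drinking 2 mL of sucrose needs only about half a milliliter of extra water to lose nearly twenty points of preference. That could resemble anhedonia in both groups and obscure your agonist's effect.

1. Establish normal water and sucrose volumes over three or four uninjected sessions, corrected for empty-cage drip.
2. Inject saline right before the test on consecutive days until dosing. With rest days between injections, the extra drinking can keep returning.
3. Follow water intake on the injected days. A sensible, though unvalidated, target is three successive sessions with water and preference in their original ranges. Steady sucrose or total intake does not show readiness.
4. Take those final sessions as baseline, and keep your saline group on the drug day.
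5. Compare both volumes before calculating 100 × sucrose / (sucrose + water). If water climbs in both groups, habituate longer and retest.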